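Confirm Legiolert positives by species before rejecting them

In Legiolert testing of groundwater, some tray wells containing Legionella pneumophila fail two standard confirmations together. Their fluid gives slow, sparse growth of typical morphology on cysteine-free BCYE agar and does not react with serogroup 1 or 2–14 latex. Closing the result as a false positive on those two tests is unsafe.

Record such samples as presumptive L. pneumophila and run mip qPCR or MALDI-MS. Either largely recovers these missed positives. Among all samples that grow without cysteine in this setting, expect roughly two thirds to confirm. Test well fluid directly, since isolating colonies first adds at least two days for little gain.

For either method, centrifuge 1 mL from a large positive well (13,000 × g, 2 minutes).

For qPCR, resuspend in 200 µL molecular-grade water and heat at 95°C for 10 minutes. Use 1 µL in a 10 µL species-specific mip reaction with 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each primer, 0.25 µL of 20 µM probe and water.

For MALDI-MS, wash the pellet in 1 mL LC/MS-grade water and resuspend in 300 µL. Add 900 µL ethanol, centrifuge, remove all supernatant and air-dry at least 5 minutes. Resuspend in 25 µL 70% formic acid, add 25 µL acetonitrile and centrifuge. Spot 1 µL supernatant in duplicate, dry and overlay with 1 µL HCCA matrix. Require at least one L. pneumophila score above 2.00.

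L. pneumophila normally requires cysteine, and latex detects only the antigens its antibodies cover, whereas qPCR and MALDI-MS depend on neither trait. The weak growth persists on subculture and is not cysteine carryover. One possible explanation is an atypical strain. Another is latex-nonreactive, cysteine-dependent L. pneumophila sharing the well with a lookalike, in which case testing only a colony from the cysteine-free plate could wrongly reject the sample. Testing well fluid works either way.

If the fluid does not confirm, test more positive wells before declaring a false positive.

The pattern is known from Legiolert-enriched Southern Nevada groundwater tested with the Oxoid latex kit, in samples that are non-serogroup 1 by qPCR. Most positive trays there confirm normally. Other regions, water types, kits and cultures without Legiolert enrichment are untested, so treat the same failure as possible in them.

By default, keep a Legiolert positive that grows without cysteine or fails latex open, and settle it by mip qPCR or MALDI-MS on the well fluid.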